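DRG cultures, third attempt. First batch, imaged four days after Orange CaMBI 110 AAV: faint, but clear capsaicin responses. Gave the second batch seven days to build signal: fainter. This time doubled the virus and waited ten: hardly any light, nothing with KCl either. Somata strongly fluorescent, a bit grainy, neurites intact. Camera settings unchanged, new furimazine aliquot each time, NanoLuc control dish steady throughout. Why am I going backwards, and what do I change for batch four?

My best bet is overexpression. Excess Orange CaMBI 110 forms puncta, and affected cells keep fluorescing but give little luminescence and stop responding, which would explain bright, grainy somata giving less light as dose and time increase. Next would be neuronal stress from viral load or culture age, which intact neurites don't exclude. Your steady control largely clears the substrate and camera.

If you still have batch three, add fresh furimazine, then 5 µM ionomycin in buffer containing 2 mM calcium. Staying dark points to inactive sensor. Strong brightening means the sensor works and the neurons aren't responding. Fura-2 with 50 mM KCl in a sister dish will check their function independently.

For batch four, return to day four and compare the original dose with a third and a tenth of it, keeping an untransduced well. At high doses, even day five can be too late. Your window may differ, so check for puncta daily at high magnification from day three. Read sister wells on day seven if still diffuse, with the same furimazine concentration and timing. Choose by KCl response over noise and smooth cytoplasmic fluorescence, since fluorescence brightness alone will mislead you. Exclude punctate cells before examining responses, and report that fraction. If you need older cultures, transduce later. If untransduced neurons also deteriorate, check feeding, NGF and glial overgrowth.

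Should responses be clear but faint, gain signal by removing the emission filter, binning or using a higher NA objective. If graininess persists, try a weaker promoter or BRIC, which aggregates less and uses diphenylterazine, keeping batch one's conditions as your fallback.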